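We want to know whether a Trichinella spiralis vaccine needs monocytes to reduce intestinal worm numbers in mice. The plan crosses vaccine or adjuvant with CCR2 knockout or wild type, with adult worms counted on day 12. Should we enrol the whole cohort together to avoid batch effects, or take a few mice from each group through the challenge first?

Protection in each genotype equals 1 − (vaccinated mean count ÷ adjuvant-only mean count). Each mean requires mice that reach counting day, so losing one group makes the genotype comparison incalculable.

That happens with 200 Heligmosomoides polygyrus larvae: adjuvant-only C57BL/6 CCR2 knockouts succumb with intestinal bleeding at days 7–9, while those given secreted worm antigens in alum survive. For Trichinella, it is a risk to check.

Take the second option, piloting survival with humane endpoints. If only unvaccinated knockouts sicken, compare vaccinated knockouts with vaccinated wild types, keep wild-type adjuvant controls, and report survival beside counts.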